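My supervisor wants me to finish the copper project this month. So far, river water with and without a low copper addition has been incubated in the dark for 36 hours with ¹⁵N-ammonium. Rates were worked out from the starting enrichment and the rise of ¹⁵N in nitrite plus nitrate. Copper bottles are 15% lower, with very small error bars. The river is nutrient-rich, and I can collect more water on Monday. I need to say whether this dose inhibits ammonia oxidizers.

First I must repeat both treatments with companion bottles labeled in nitrite, giving me an estimate that does not rely on ammonium enrichment. The existing calculation treats that enrichment as fixed, but river microbes keep recycling unlabeled nitrogen into ammonium. If copper speeds the resulting dilution, less ¹⁵N reaches the products even at an unchanged oxidation rate. Small error bars cannot help when every replicate carries the same bias. Nor can a good line: exponential halving of enrichment costs about 28% of the rate while leaving r² near 0.99.

For Monday, half the bottles in each treatment get ¹⁵NO₂⁻ and ordinary ammonium, and half get ¹⁵NH₄⁺ and ordinary nitrite. Every addition will be 1 µM so that the chemistry matches.

I will sample at 0, 12, 24 and 36 hours, measuring the amount and labeling of nitrite and nitrate separately. Sulfamic acid will clear nitrite from the nitrate samples. If we can analyze ammonium isotopes, I will also recalculate the ammonium-labeled bottles using their time-averaged ¹⁵N fraction.

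The companion bottles need two calculations per interval, with f standing for nitrite's average ¹⁵N fraction:

Nitrite oxidation, R = Δ[¹⁵NO₃⁻]/(f × Δt).

Ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × R.

These assume that nothing else makes or removes nitrite, so I will check that its lost label turns up in nitrate. I also need f to fall measurably, or the test is too insensitive. If ammonium is below saturation or differs with copper, I will compare first-order constants as well, dividing rates by ammonium concentration.

Finally, I will set the copper-to-control ratios from both methods side by side. A decrease in both supports inhibition. If precise nitrite-based rates show none, unequal dilution is the likely explanation, although only ammonium isotope measurements would confirm it. Until then, I will call the 15% an apparent decrease.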